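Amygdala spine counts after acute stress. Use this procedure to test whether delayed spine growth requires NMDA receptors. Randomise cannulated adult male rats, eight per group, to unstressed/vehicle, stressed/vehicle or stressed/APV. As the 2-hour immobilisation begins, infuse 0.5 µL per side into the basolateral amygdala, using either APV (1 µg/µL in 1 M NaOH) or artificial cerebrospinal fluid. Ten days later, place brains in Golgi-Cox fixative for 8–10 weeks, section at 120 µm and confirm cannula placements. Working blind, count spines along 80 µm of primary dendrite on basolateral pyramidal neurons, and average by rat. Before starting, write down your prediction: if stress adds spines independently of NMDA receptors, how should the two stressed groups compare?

My first thought is that, if NMDA receptors are irrelevant, both stressed groups should gain spines equally. But that assumes the infusions differ only in receptor blockade. Local microinfusion was developed for near-neutral, roughly isotonic solutions that leave tissue intact, and this APV is in 1 M NaOH, at about pH 14 and several times physiological osmolarity.

Could the drug or the brain neutralise it? APV at 1 µg/µL is about 5 mM, so it consumes only around 1% of the base. Each side receives 0.5 µmol of hydroxide. With tissue buffering of roughly a few tens of millimoles per litre per pH unit, that can drive several cubic millimetres strongly alkaline, a volume comparable to the whole basolateral amygdala. I would expect necrosis at the tip, with gliosis and damaged dendrites around it ten days later. The controls receive artificial cerebrospinal fluid, so this injury is completely confounded with the drug.

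I also wonder whether APV itself could cause lasting spine loss that offsets the stress effect. A single reversible blockade in an adult is unlikely to remove enough spines for ten days, and any such effect would be small beside the alkali injury.

So my prediction, as the procedure is written, is that the stressed groups will not match even if spine growth is independent of NMDA receptors. The APV rats will probably have lesions, fewer scorable neurons and lower spine counts on nearby survivors, falsely suggesting that APV prevented growth. Before starting, I would check whether the recipe really meant dissolving APV in a minimal amount of NaOH. I would make it up in artificial cerebrospinal fluid at pH 7.3–7.4, match the vehicle, and add an unstressed/APV group. Only then would I predict similar counts in the two stressed groups, both above unstressed controls.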